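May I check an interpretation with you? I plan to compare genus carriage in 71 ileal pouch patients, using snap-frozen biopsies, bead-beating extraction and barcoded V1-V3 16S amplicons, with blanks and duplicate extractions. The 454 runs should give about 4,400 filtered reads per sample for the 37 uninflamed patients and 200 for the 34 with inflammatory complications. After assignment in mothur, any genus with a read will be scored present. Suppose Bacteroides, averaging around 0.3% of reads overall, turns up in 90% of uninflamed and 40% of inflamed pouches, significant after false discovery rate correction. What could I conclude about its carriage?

Amplification or classification bias should affect both groups similarly, but your read depths differ 22-fold. At 0.3% abundance, I'd expect about 13 Bacteroides reads out of 4,400, making detection nearly certain. Out of 200, I'd expect 0.6, giving roughly a 45% chance of seeing any. So if both groups had 90% carriage at that abundance, you'd observe about 90% and 40%, which is just your result. False discovery rate correction can't remove that bias.

I'd resequence the inflamed samples to comparable depth, or use targeted qPCR. Subsampling everyone to 200 reads would be fair, though insensitive. As planned, you couldn't conclude that carriage differs, because depth alone could produce the whole gap.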